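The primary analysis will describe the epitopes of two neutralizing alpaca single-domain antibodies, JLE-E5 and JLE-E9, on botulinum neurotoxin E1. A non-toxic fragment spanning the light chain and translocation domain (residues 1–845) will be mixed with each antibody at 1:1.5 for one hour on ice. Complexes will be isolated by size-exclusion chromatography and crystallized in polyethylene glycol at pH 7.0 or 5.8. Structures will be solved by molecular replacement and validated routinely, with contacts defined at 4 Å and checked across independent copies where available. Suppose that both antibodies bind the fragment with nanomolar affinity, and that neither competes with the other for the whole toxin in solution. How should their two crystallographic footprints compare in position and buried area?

The lack of competition is your most informative observation: both antibodies can occupy one toxin molecule, which they could not do with substantially overlapping epitopes. Nanomolar binding to the fragment places the essential contacts for both within residues 1–845.

I would consider whether removing the receptor-binding domain, or binding an antibody, changes the fold enough to mislead you. That would require an epitope to be substantially remodelled. The light chain and translocation domain form a stable unit, held together by the belt and extensive contacts, and both antibodies recognize the fragment as well as the whole toxin. Small loop movements are plausible, but a different fold is unlikely, and superposition on the intact toxin will check this. Crystallization at pH 5.8 is likewise unlikely to unfold a stabilized complex.

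Expect two distinct, non-overlapping footprints, with no serious clash between the antibodies when you superpose the complexes. They need not be far apart, and these data do not identify which domain each binds. Each should bury a typical single-domain antibody area, roughly 600–1,000 Å² on the antigen, or about twice that counting both partners. The areas should be broadly comparable, but the affinities cannot tell you which will be larger.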